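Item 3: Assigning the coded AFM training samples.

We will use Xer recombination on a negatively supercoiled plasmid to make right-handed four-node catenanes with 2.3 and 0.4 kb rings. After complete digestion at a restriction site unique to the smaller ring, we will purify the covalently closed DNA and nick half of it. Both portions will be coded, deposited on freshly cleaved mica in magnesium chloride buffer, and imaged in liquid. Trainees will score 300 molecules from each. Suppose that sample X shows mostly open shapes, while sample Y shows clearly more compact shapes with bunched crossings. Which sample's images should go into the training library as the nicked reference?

The assignment depends on what actually reaches the mica. Recombination produces two interlinked rings, but complete digestion opens the 0.4 kb ring, and the resulting short linear fragment slides free. Purifying covalently closed DNA then retains a simple 2.3 kb circle. Unrecombined plasmid also carries the restriction site, so it is linearised and discarded. The four catenane crossings are therefore absent from both samples and cannot explain the bunching.

The substantive question is whether the surviving ring is still supercoiled. A 2.7 kb plasmid at ordinary bacterial superhelical density has a linking deficit of roughly fifteen turns. Xer exchanges strands within a defined synapse without allowing free rotation, and forming the catenane accounts for about four of those turns. Most of the remainder should stay with the larger ring. That ring is never cut during digestion, so it should retain enough torsional stress to writhe, whereas its nicked counterpart can swivel and relax.

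Deposition could alter the size of this contrast. Magnesium adsorption allows DNA some rearrangement on mica, so relaxed circles of this length generally spread with few crossings. Closed circles cannot shed their linking deficit, and charge screening favours close contact between their interwound segments. Some will look open through accidental nicking or low supercoiling, and some relaxed circles will land folded. These effects create overlap, but offer no credible route to reversing a clear difference across 300 molecules per sample in the same buffer. Coding also limits scorer bias.

Sample X should go into the library as the nicked reference. Its open shapes are those expected of relaxed 2.3 kb circles, while Y's compact shapes indicate retained supercoiling. I have high confidence in this assignment.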